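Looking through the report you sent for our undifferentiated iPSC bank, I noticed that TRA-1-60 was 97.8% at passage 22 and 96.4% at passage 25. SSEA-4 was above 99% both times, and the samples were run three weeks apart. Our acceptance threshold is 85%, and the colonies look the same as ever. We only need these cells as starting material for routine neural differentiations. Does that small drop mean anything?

No, that drop doesn't mean anything for your cells. A difference of 1.4 percentage points is well within normal variation for flow runs three weeks apart. TRA-1-60 usually has a broader staining distribution than SSEA-4, so small differences in gating, staining or culture density at harvest can easily move it that much.

Both results are comfortably above your 85% threshold, SSEA-4 remains above 99%, and the colonies look unchanged. I wouldn't repeat the assay or add any testing because of this, so go ahead with your neural differentiations as planned.

Just keep to your usual QC schedule. I'd only look again if TRA-1-60 fell steadily over several checks toward the threshold, or if you began seeing more spontaneous differentiation or poorer neural induction.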